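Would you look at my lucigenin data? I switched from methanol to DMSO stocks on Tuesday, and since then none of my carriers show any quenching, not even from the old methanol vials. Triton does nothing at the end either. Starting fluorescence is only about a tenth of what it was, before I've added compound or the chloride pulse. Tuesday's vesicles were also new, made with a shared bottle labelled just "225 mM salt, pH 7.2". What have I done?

You have most likely made Tuesday's vesicles in sodium chloride instead of sodium nitrate. The lucigenin would then be quenched from the outset, which explains the low starting signal and why neither carriers nor Triton can lower it further. DMSO isn't the cause, since the signal is low before any compound goes in and the methanol stocks fail too.

To check, acidify a little of the shared solution with dilute nitric acid and add a drop of silver nitrate. A heavy white precipitate indicates chloride. Alternatively, dilute equal amounts of lucigenin into that solution and into known nitrate, and see whether the first is much dimmer.

If so, discard the batch and make your own 225 mM sodium nitrate in your usual buffer. Use it for the dye solution (typically 1 mM lucigenin), the column and the external medium, and use fresh Sephadex if the old column saw that bottle. Confirm that brightness is back and that a 25 mM chloride pulse followed by Triton quenches strongly. Then compare one trusted carrier from methanol and DMSO, with solvent blanks, and repeat the runs since Tuesday.

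Should the bottle prove chloride-free, test your free dye with a chloride addition. Normal quenching points to poor encapsulation, while a weak signal points to degraded dye or changed instrument settings.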